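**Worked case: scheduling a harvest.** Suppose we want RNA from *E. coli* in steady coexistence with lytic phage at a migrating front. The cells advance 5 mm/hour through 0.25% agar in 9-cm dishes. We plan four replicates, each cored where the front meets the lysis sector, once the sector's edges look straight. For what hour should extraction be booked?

The schedule treats a regular shape as proof of a settled process. Where migrants carve their own guiding gradient, however, local deaths leave signal behind, and this redirects the survivors only gradually.

Here spare attractant in the sector will still be drawing the flanks inward when the dish runs out. All four samples would capture a transient and be labelled steady state.

**Solution.** No hour on these dishes will serve. The lasting state is a narrow infection carried along after the flanks reunite, at roughly 30 hours and 15 cm. Use 24-cm plates under mineral oil, inoculating near a corner with phage 2 cm ahead. Provisionally book hours 40–48, image throughout, and core the junction only when gap width has plateaued and infection speed equals front speed.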